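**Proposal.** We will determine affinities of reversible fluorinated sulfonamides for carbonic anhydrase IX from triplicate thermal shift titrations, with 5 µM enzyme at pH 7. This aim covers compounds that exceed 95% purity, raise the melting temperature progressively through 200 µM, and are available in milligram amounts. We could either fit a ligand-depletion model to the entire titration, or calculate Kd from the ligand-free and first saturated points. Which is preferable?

**Review.** Treating potentially tight binding as equilibrated during heating gave me pause, since slowly exchanging systems can depart from equilibrium models. Some picomolar members of this class show a melting temperature that is flat from 1:1 onward, perhaps owing to slow release. Including that stretch exaggerates Kd, which is the reason for two-point anchoring.

However, that bias needs doses that add free ligand without adding stability. Your aim covers only compounds that go on stabilising the enzyme out to forty equivalents, as equilibrium theory expects.

Take the first option. The high doses carry real information about affinity, and a two-point calculation would waste it. Fix the unfolding enthalpy, heat capacity change and binding enthalpy, fit all concentrations together, and quote Kd at your chosen reporting temperature.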